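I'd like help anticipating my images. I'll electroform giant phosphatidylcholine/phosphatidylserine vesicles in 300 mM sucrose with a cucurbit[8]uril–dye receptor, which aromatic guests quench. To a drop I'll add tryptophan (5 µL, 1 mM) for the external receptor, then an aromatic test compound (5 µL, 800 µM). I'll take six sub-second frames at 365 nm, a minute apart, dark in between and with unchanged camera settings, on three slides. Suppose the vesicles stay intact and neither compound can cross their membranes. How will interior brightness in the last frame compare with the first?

The interiors should be essentially as bright in the last frame as in the first.

Quenching requires a guest to enter the cucurbit[8]uril cavity alongside the dye. With intact membranes that exclude both compounds, the trapped receptor never meets either one. Tryptophan quenches the receptor outside, so you should see bright vesicles against a dark background, and the test compound can only darken that background a little further.

Photobleaching is the obvious way an interior could dim without anything entering, since 365 nm light can damage dyes. However, six sub-second frames add up to less than six seconds of illumination, and the sample is dark for the rest of the five minutes. At ordinary imaging intensities, that should cost little signal, far less than the pronounced darkening a permeating quencher would cause. Your fixed camera settings also make the frames directly comparable.

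Following the same in-focus vesicles, expect a last-to-first intensity ratio close to 1 on all three slides.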